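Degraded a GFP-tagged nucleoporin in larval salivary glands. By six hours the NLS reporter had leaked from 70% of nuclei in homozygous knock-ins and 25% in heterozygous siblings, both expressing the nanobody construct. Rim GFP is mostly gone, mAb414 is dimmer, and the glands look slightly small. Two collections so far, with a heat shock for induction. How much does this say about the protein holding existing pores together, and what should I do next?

It suggests the protein is needed for nuclear transport or the permeability barrier, but doesn't yet show that it holds pores together. Salivary gland cells don't divide, which excludes postmitotic reassembly, although their growing nuclei still add pores. An NLS reporter can also escape because import fails, and dimmer mAb414 could reflect loss of a few FG nucleoporins, including your target if the antibody recognizes it.

First get a baseline in which nothing is degraded. Treat the heterozygotes as a partial-loss group, since destroying tagged subunits already in a pore may destabilize it even if one gene copy normally suffices. That doesn't hold for every complex, and the 25% could also be co-degradation of neighbors or heat shock stress. To check, heat shock larvae carrying the nanobody without the tag, and both knock-in genotypes without the nanobody, alongside uninduced homozygotes. Uninduced null/+ larvae, if available, test gene dosage separately. If these all retain the reporter, comparing 70% with 25% understates your effect. If heat alone causes leakage, switch to drug-inducible expression.

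Then sample at zero, two, four and six hours, staining for a scaffold nucleoporin from another subcomplex, plus lamin. Early scaffold loss with an intact lamina, beyond any dilution from nuclear growth, would support a structural role. Retained scaffold points toward a transport or barrier defect, and entry of 70 kDa dextran into nuclei in gently permeabilized glands would identify the latter.

Use three collections, with larvae as your replicates, and stage them tightly, since the small glands may simply be younger. If the scaffold does disappear, electron microscopy is the strongest confirmation.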